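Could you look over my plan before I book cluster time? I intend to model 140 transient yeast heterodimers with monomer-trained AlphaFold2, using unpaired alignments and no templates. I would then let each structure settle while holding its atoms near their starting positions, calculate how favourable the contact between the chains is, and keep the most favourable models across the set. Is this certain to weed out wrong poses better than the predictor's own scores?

It is the right plan, but it is not certain. For pooled models like yours, interface energy after constrained relaxation tells medium- or high-accuracy poses from incorrect ones better than pTM or interface pLDDT, which perform about equally. Results differ between labs, however, so build a check into your booking.

Run Rosetta FastRelax with coordinate constraints on backbone and side chains, and turn constraint ramping off. Score with InterfaceAnalyzer and REF15, putting the most negative cross-interface binding energy first.

Before the full run, send 20–30 similar complexes of known structure through exactly that pipeline, and grade the models by CAPRI criteria. Compute ROC AUCs for energy, interface area, interface pLDDT and pTM. Bootstrap by complex, because models of the same pair are not independent. Use this set to test a cutoff too, starting with acceptance at −16 Rosetta units or below.

Book the time, and filter your 140 pairs by energy unless one of the simpler scores clearly matches it on the solved set.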